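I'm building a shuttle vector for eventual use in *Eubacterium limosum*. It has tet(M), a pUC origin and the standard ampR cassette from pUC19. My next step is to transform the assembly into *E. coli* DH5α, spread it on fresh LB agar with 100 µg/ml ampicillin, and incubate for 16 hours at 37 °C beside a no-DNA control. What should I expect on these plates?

Relying on one drug, dose and medium can be risky when that combination is unproven in the host, because empty plates may condemn a gene that works under other conditions. In *E. limosum* itself, ampR can fail on ampicillin agar while working in broth or on carbenicillin agar at about 15–25 µg/ml, so there you would try both before dismissing it.

The cells on these plates, though, are DH5α. Your cassette gives clean selection in that strain on exactly this medium, so further screening would add nothing.

If the assembly and transformation succeed, expect colonies by morning and none on the control. Use the ampicillin plates as planned, pick a few well-separated colonies into LB with 100 µg/ml ampicillin, and verify the construct as usual.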